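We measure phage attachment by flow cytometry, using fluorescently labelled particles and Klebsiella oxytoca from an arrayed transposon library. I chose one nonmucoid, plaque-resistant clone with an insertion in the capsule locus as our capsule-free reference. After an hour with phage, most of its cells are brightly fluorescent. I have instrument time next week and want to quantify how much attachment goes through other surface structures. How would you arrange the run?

First establish what your reference has on its surface. The cytometer reports bound phage regardless of what holds it there. Nonmucoid, resistant mutants, including those lacking wcaJ, may retain long polysaccharide chains and collect most of the phage within an hour. Others stay nearly blank, so your answer could depend heavily on the clone you picked.

Take clones disrupted in at least two different capsule genes, plus the parent. Match cell density and phage dose, and read washed samples at 10 and 60 minutes, keeping the parent within its latent period. Subtract each strain's no-phage median fluorescence, and include a phage-free dye control.

Alongside this, purify polysaccharide from equal cell numbers, separate it by 12% SDS-PAGE and stain with alcian blue. If only clones carrying large polymer grow brighter, investigate that material first. If clones without detectable polymer also brighten, another receptor becomes plausible. Complement the insertions and check neighbouring gene expression.

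Reports of this effect are mixed, so check whether pretreatment with a capsule-specific depolymerase removes both your polymer and your signal.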